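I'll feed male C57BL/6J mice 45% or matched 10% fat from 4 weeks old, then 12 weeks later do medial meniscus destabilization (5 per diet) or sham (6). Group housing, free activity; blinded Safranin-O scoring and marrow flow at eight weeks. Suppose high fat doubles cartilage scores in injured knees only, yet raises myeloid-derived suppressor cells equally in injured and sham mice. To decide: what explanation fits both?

Your two readouts needn't track each other, because marrow reflects the whole animal's metabolic state, while cartilage also depends on what happened to that joint. Twenty weeks of high fat can readily expand myeloid production, whereas one destabilized knee may leave little marrow signal eight weeks later. A stable knee at 24 weeks of age can also tolerate that diet with little visible damage.

One concern is that surgery could alter activity or feeding, leaving injured and sham mice at different weights. To explain your pattern, it would have to make the injured high-fat mice substantially heavier than their shams. Meniscus destabilization usually causes only brief postoperative weight loss and modest gait changes over this period, and your shams share the anesthesia and incision. Any difference should be small beside the diet effect, which your body weights can confirm.

The cells' identity matters more for interpretation. In marrow, the usual CD11b and Gr-1 or Ly6C/Ly6G gates also capture ordinary neutrophils, monocytes and their precursors. Without a suppression assay, you should call this an expansion of cells with a suppressor-cell phenotype. That limits the label, but leaves the diet effect intact.

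The best fit is that obesity creates a systemic susceptibility and injury supplies the local trigger. High fat expands the myeloid pool regardless of surgery, and it accelerates cartilage loss once the joint is unstable, plausibly through both inflammation and greater load. The shams show that the marrow expansion is insufficient to damage cartilage within this period. Those cells could still contribute by entering the injured synovium or becoming osteoclasts in subchondral bone, or they could simply be a parallel marker of obesity. Equal marrow levels fit either possibility, so assigning them a causal role would take evidence of joint recruitment and a depletion or recruitment-blocking experiment in injured mice on both diets.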